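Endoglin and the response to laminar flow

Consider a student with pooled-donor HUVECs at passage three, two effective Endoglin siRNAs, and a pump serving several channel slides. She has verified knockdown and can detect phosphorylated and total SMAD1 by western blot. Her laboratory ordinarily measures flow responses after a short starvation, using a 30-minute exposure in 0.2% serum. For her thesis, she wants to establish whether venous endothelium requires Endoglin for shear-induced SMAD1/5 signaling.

A protocol optimized for large induction need not represent a vein. Blood contains roughly 0.5–15 ng/mL BMP9, and a 500-fold dilution puts this below the half-maximal concentration for ALK1, about 50 pg/mL. Under such scarcity, losing a ligand-capturing co-receptor blunts signaling. In 20% serum, the same loss has no detectable acute effect, and after a day of flow it increases pSMAD1/5. The customary assay thus inflates the requirement and conceals the reversal.

The student should omit starvation and maintain her principal slides, both static and sheared, in complete medium with 20% serum. She should apply 1 and 30 dyn/cm², increasing flow stepwise before prolonged high shear, and collect at 30 minutes and 24 hours. Each knockdown is judged against the control sharing its medium, shear and duration. A requirement is supported only if signaling remains impaired in rich medium.

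Starved slides serve as a secondary comparison, with BMP9 add-back testing whether ligand explains the difference. Because the evidence for this behavior is modest and confined to culture, conclusions about intact veins remain provisional.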